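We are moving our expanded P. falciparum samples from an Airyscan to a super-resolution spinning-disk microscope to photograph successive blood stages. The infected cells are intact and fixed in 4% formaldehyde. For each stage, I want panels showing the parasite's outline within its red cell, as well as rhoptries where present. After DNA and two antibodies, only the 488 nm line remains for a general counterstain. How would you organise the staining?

Cut each gel in two and use DyLight 488 NHS ester in a different diluent for each piece. Plain PBS gives your rhoptry panel. PBS with 3% bovine serum albumin (BSA) gives red cell, parasite and nuclear outlines. This contrast is set during staining, so longer camera exposures of a conventional PBS preparation are no substitute.

Both pieces go into PBS, through a 30-minute block in 3% BSA, and then through primaries and washes. Next, combine 10 µg/mL dye, secondaries and DAPI in the appropriate diluent. The outline piece needs BSA again here, despite having been blocked. Stain for 2.5 hours on a slow shaker, dark and at room temperature. Follow with three 10-minute washes in PBS/Tween-20 and re-expansion in water.

Use 0.2–0.3 µm steps and label every panel with its diluent. Experience with this stain is limited, so first verify that your instrument resolves the rims in single planes. If it does, subtracting the BSA piece's green channel from its DAPI channel can also help separate nuclei in segmented schizonts.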